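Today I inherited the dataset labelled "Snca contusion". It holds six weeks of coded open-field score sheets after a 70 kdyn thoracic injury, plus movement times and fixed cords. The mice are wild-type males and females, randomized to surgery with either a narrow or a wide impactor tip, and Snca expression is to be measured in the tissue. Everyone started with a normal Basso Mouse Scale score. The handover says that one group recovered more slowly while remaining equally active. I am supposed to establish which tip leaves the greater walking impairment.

The main job is to compare the drug-free recovery curves, with each mouse as the experimental unit, and I can take those curves at face value.

The folder name did make me pause. When Snca is deleted throughout life, contusion can uncover a stepping deficit that probably reflects weak dopamine drive. Such mice may score a couple of points below controls despite having more axons and moving just as much. That design calls for scoring both genotypes, giving a D1/D5 agonist and scoring again 15 minutes later. Here, though, every animal is wild type, and Snca is only something we measure afterwards. Nobody manipulated dopamine signalling, so I have no reason to request a challenge cohort.

First, I will match the sheets to animal identities and confirm that the raters were blinded. I will inspect the impact traces and apply the original exclusion rules while the groups are still coded.

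Second, I will average left and right hindlimb scores at each visit and plot every animal from baseline to week six, marking any missing observations.

Third, I will fit a mixed model containing tip, day, their interaction and sex, with a random effect for mouse. I will estimate the gap between groups with a confidence interval.

Fourth, I will tabulate how many animals reach a score of at least 4, because plantar stepping gives that gap a practical meaning.

Fifth, I will have the cords assessed blind for spared white matter and for axon and neuron numbers within about 600 µm of the epicentre, looking at each sex. Any statement about tissue loss should rest on tissue.

Finally, I will break the code. If one tip gives reliably lower scores, I will report that it produces greater locomotor impairment under our conditions.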